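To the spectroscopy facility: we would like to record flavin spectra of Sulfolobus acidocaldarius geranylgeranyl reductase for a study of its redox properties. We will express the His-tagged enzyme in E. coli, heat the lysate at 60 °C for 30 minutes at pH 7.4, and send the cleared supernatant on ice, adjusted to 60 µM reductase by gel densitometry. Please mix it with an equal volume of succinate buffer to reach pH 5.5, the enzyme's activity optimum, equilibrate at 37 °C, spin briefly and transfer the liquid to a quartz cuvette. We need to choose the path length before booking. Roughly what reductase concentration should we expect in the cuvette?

Equal-volume mixing takes 60 µM to 30 µM, about 1.5 mg/mL for a protein of roughly 50 kDa. That figure reaches the cuvette only if the enzyme stays dissolved, because the spin removes anything that aggregates. Densitometry is approximate but adequate for choosing a cell, and since it follows the heat step, losses during heating are already counted. Thermal unfolding at 37 °C is implausible for this thermophilic enzyme.

The pH change needs more thought. An activity optimum describes turnover, usually in dilute solution, and does not establish solubility at milligrams per millilitre. Nor does the organism's acidic habitat, since its cytoplasm is much closer to neutral. Surviving 60 °C at pH 7.4 shows stability at that pH only. At pH 5.5, the tag and other histidines gain protons and the protein loses negative charge, which could weaken the repulsion keeping it dissolved.

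The sample is also still a lysate. Heating leaves nucleic acids and some host proteins in solution, and many E. coli proteins are least soluble near pH 5 to 6. Acidification and warming are therefore likely to produce a precipitate, which can carry down even folded reductase, particularly if its increased positive charge favours binding to nucleic acid. The spin would then leave a reassuringly clear but depleted liquid. The stated facts cannot fix the size of that loss.

With a flavin extinction coefficient near 11,000 per molar per centimetre at 450 nm, 30 µM would give about 0.33 absorbance in a 1 cm cell, and 10 µM about 0.11. Incomplete flavin loading would lower both, so nothing favours a shorter path.

Book a 1 cm cell and plan for roughly 10 µM, with 30 µM as the ceiling. Substantial precipitation at pH 5.5 seems more likely than not, but it is unproven and the 10 µM figure is only a rough estimate. Measure the reductase remaining after the spin by densitometry, and use that value to interpret the spectra.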